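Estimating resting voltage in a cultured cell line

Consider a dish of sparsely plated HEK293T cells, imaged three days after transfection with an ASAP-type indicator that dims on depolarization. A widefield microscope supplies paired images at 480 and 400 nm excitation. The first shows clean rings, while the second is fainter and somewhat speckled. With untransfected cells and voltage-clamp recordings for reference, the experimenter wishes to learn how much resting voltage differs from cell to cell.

The telling detail is that the speckles appear only at 400 nm. They probably represent indicator in acidic organelles, where it cannot report surface voltage. Including them makes cells seem depolarized by unequal amounts, creating false variability. Autofluorescence subtraction leaves this contribution intact, since untransfected cells make no indicator.

Measurement is therefore confined to the membrane. After discarding the first second of illumination, mark a rim-width band at 480 nm. Reject poorly localized sections and those adjoining speckles at 400 nm. Over the surviving pixels, divide the background-corrected mean F480 by the background-corrected mean F400 to obtain R.

Clamped cells, measured identically under the same optics and pH, provide a Boltzmann fit with maximum Rmax, span ΔR, midpoint Vhalf and slope factor k. Away from the plateaus, V = Vhalf − k·ln[ΔR/(Rmax − R) − 1].

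This practice has only qualitative support, from rEstus. Test it by broadening the band, and retreat if R declines. As a further check, 1 µM gramicidin should bring cells together near 0 mV.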